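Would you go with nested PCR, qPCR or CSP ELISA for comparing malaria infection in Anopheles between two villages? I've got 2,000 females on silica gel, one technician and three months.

I'd use CSP ELISA on individual heads and thoraces. It gives you the sporozoite rate, the standard measure for comparing transmission, works well on silica-dried material and needs no DNA extraction. Your 2,000 females come to about 24 plates per antigen with controls. At four or five plates a week including grinding, that is five to six weeks, leaving time for setup and confirmation.

- Order antibodies and positive controls now, for example through BEI Resources, since delivery could be your biggest delay. Test for P. falciparum, adding both P. vivax variants if they occur locally.
- Identify the mosquitoes and remove abdomens so that oocysts don't contribute. Keep legs for species PCR on all positives and a random subset of negatives.
- Grind in 50 µl of grinding buffer, make up to 250 µl with blocking buffer and use 50 µl per well, freezing the rest.
- Put both villages on every plate, with a positive control and about seven uninfected mosquitoes. Twice the negative mean is the usual cutoff.
- Retest every positive after heating an aliquot at 100°C for ten minutes. True CSP signal survives, whereas the cross-reaction seen particularly in animal-feeding species disappears.

Choose qPCR instead if it already runs in your lab and you need several Plasmodium species or greater sensitivity. At low prevalence, pools of five to ten heads and thoraces keep it manageable, though detecting other parasite stages can overstate infectiousness. Nested PCR is best kept for confirming a subset, as two rounds plus gels on 2,000 samples would stretch one technician and invite contamination.

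Report rates with confidence intervals by village and vector species. With 1,000 females each, you have about 80% power to distinguish 2% from a little over 4%, so test them all. If you have biting rates, multiply them by the sporozoite rates, because villages with similar infection rates can differ greatly in infectious bites per person.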